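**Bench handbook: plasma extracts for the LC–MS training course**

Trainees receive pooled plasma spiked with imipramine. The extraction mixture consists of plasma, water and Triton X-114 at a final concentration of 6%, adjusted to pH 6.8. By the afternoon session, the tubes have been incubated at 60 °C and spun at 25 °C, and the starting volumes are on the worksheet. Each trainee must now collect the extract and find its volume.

Decant these tubes as usual. A second aqueous layer, requiring microsyringe removal from under the surfactant, can form with 20–30% ammonium acetate, but this recipe adds none.

1. Locate the viscous phase at the bottom, because that is the extract.
2. Pour off the liquid above it, since this is the only aqueous layer.
3. Spin briefly again to reveal any leftover droplets, and remove them.
4. Record the extract volume now, because solvent will change it.
5. Add a measured amount of ethanol to thin the extract for injection.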